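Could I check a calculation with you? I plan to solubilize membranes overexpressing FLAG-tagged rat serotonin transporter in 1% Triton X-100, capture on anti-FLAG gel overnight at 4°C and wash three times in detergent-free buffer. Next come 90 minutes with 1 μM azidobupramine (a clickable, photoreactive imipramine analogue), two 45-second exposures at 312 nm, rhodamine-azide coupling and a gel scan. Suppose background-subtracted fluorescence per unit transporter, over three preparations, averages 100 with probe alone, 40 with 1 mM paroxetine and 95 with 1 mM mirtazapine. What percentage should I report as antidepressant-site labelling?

The overnight Triton step catches my eye, because the serotonin transporter is sensitive to its lipid surroundings. Some of it could unfold and offer a greasy probe surfaces that are hidden in the membrane. Would that inflate your answer, though? Labelling on those surfaces should persist with paroxetine, so it belongs to the residual 40 that you subtract. To mislead you, it would have to be blocked by paroxetine too. At 1 mM a lipophilic amine could conceivably do that nonspecifically, but mirtazapine is also a lipophilic amine, has very little affinity for the transporter, and removes only 5 units at the same concentration. That contrast suggests that enough protein retains a selective pocket.

So the calculation is (100 − 40)/100, and I would report 60% of total labelling as paroxetine-sensitive, antidepressant-site labelling in the immobilized preparation. Give the spread across your three preparations, with the 5% reduction by mirtazapine alongside as the negative control. Any unfolding may contribute to the remaining 40%, but you don't need to know its origin to make this subtraction.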